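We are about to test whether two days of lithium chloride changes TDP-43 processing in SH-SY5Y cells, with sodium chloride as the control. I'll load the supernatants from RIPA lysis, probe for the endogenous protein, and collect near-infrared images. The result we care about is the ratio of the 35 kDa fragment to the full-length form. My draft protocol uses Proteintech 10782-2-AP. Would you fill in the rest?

Each band in your image arises from antibody binding, so it reflects detection as well as abundance. Your antibody shows full-length TDP-43 in these lysates but does not reliably show the scarce fragment, which could hide a lithium effect. Start with Abcam ab57105, which shows both, the fragment faintly.

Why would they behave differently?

The cause is unknown. They might differ in sensitivity to the fragment, or blot conditions might be responsible, as they need different secondaries. A cross-reacting band also remains possible. The contrast itself has limited support and differs between labs, so verify it yourself.

Probe duplicate control, lithium and TDP-43 knockdown lanes with each antibody. For ab57105, use 1:1,000 overnight at 4°C and an anti-mouse secondary. On overexposed views, seek a 35 kDa band that knockdown reduces, which supports its identity without proving it. It needs enough signal to survive a drop.

Take your ratio from unsaturated, background-subtracted data free of 43 kDa spill, and normalize both bands to a loading control too. Use an antibody that passes, and if neither does, report the fragment as undetected rather than absent.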